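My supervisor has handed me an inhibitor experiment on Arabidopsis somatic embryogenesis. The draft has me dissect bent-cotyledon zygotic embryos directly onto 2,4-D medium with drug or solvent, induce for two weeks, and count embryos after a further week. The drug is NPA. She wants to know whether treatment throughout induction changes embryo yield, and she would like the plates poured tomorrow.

Is there any reason to delay the drug? There would be with yucasin, which inhibits auxin biosynthesis. Freshly dissected embryos can all die when placed straight on it, so they need a day without it first, or a count of zero may just mean dead explants. That warning comes from one laboratory and does not cover inhibitors in general. My compound is NPA, an auxin transport inhibitor that can be applied from dissection. The draft can stand, and starting on day 0 suits a question about the whole induction period.

1. Tomorrow I will pour solid B5 with 2% sucrose and 4.5 µM 2,4-D. The treatment plates will get NPA at the planned concentration, and the controls will get the same amount of solvent.
2. On day 0, I will dissect bent-cotyledon embryos directly onto those plates. I will share the embryos from each silique between the groups and use several plates per group, so that neither receives better starting material.
3. During induction, I will keep all the plates under the same conditions and note growth and appearance, as I would for any culture.
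4. On day 14, I will move both groups to half-strength MS with 1% sucrose and no 2,4-D.
5. A week later, I will count somatic embryos on each explant and compare yield between the groups. I will then repeat the experiment with independently grown donor plants.

If yield changes, I will report it as the effect of NPA applied throughout induction. The final count will not tell me which stage was affected, but that is beyond what she asked. I need no preculture plates or extra transfer, so I will prepare the medium as drafted.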